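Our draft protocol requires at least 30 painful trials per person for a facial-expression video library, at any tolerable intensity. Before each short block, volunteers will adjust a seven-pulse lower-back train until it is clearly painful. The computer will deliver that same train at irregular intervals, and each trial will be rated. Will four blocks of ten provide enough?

Threshold drift is the familiar concern, but you recalibrate before every short block. You also let people choose a level that is later imposed on them, which tends to increase pain, probably through lost control and predictability or through sensitization. When a stimulus must straddle threshold, this can make most trials painful despite a lower target, fewer pulses and recalibration.

Your trials, however, need only fall above threshold, and they start there. An upward shift may well occur, but it cannot turn a painful trial into a painless one. Forty trials leave you ten spare, so the schedule needs no correction for it.

1. Calibrate as drafted, with the usual tolerance limits and right to stop.
2. Deliver four blocks of ten at the chosen currents.
3. Keep each clip rated painful, discarding recording failures as usual.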